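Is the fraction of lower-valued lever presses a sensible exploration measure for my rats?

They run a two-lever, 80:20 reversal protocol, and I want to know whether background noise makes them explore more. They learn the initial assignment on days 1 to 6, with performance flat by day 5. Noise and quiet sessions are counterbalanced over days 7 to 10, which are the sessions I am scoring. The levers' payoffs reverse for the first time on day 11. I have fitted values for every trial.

Yes, that measure suits your comparison.

The time to worry is when the scored presses come after a reversal. The lever a rat has long preferred then becomes the lower-valued one, and the rat may go on pressing it out of habit long after the model's values have adjusted. Anything that strengthens that habit can masquerade as increased exploration.

Your scoring ends on day 10, and the first reversal is on day 11. Throughout the noise and quiet sessions, the well-practised lever is still the better lever. A leftover preference cannot be generating presses on the worse one, and what happens the following day cannot affect them.

Use values fitted to days 1 to 10, taken immediately before each press. For each rat and condition, divide lower-valued presses by all choice trials in the scored sessions. Subtract the quiet rate from the noise rate, and report the mean paired difference with its confidence interval. Your counterbalancing helps with any gradual drift across days. A higher rate in noise supports the usual reading that choices became more exploratory or random.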